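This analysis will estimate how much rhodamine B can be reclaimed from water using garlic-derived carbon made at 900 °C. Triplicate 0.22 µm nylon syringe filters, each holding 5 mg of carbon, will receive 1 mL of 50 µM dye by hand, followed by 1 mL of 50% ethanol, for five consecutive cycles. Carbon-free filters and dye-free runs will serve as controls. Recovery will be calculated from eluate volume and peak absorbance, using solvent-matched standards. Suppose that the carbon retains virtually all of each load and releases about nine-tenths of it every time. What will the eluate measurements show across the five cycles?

I start with what the spectrophotometer sees, which is anything in the eluate that absorbs or scatters near 555 nm. Each load contains 50 nmol of dye, so nine-tenths in 1 mL is 45 µM. With an extinction coefficient of roughly 100,000 per molar per centimetre, that means an absorbance of about 4.5 in a 1 cm cell, so I would dilute tenfold to read it.

Could that colour come from something other than intact rhodamine B? Carbon surfaces can promote oxidation, and a de-ethylated product would still be coloured. But a substantial share would have to react to distort the recovery, and this is brief contact at room temperature with no added oxidant or strong illumination. Aqueous ethanol is a mild solvent that keeps the dye in its coloured form, and the standards match it. I think alteration is unlikely, and it would show as a blue shift or lost intensity. Carbon made at 900 °C should also shed little colour, which the dye-free runs will check.

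What would I see if the carbon did nothing? Nylon can take up some dye and release it into ethanol, mimicking recovery, and the carbon-free filters will measure that. Here, though, the carbon captures virtually everything before it reaches the membrane, and 50% ethanol should carry the released dye through with little loss. I would therefore not subtract the nylon-only recovery.

I expect the eluates to show about 90% recovery in each of the five cycles, with a normal rhodamine B spectrum and no marked decline. That is roughly 45 nmol, or 22 µg, per cycle, and 225 of the 250 nmol overall. The dye left behind totals only about 2.4 mg per gram of carbon, and any that emerges later would nudge subsequent recoveries slightly upwards.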